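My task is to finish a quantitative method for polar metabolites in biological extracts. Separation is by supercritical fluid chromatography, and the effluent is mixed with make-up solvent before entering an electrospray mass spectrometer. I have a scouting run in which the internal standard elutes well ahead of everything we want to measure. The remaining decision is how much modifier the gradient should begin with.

Electrospray can pulse when the column effluent is mostly CO2, so an early peak may give a different area on each injection while arriving exactly on time. Make-up solvent does not guarantee a steady spray. My instinct to begin low and retain the standard would therefore put the denominator of every ratio in the least dependable part of the run.

I will work backwards from the earliest analyte instead. From the scouting run, corrected for gradient delay, I can find the modifier level at which it elutes and begin a few points under that. An analyte needing 14% suggests a start of about 10%.

How much this helps is not well established and may depend on the column and interface. I will therefore run about six spiked matrix replicates at both that start and a lower one, comparing the relative standard deviations of standard areas, analyte areas and ratios. The early analytes must remain separated. Should the standard fall into the solvent front, or make precision worse, I will replace it with one that elutes among them.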